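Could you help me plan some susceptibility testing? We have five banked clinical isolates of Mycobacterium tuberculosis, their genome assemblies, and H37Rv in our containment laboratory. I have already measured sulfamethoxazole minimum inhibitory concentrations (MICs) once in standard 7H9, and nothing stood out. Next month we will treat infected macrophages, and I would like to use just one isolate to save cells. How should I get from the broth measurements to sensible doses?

Hold off on choosing one isolate, because strains that look alike in 7H9 can differ greatly inside cells. The broth has no vitamin B12, whereas macrophages appear to provide it. B12 represses the methionine synthase MetE, leaving MetH to recycle methylfolate. If MetH is defective, folate becomes trapped, and the sulfonamide MIC can fall by as much as two orders of magnitude.

1. Search your assemblies for metH truncations, such as the one CDC1551 carries. Keep H37Rv as the intact reference, and include a matched complemented strain if one is available.

2. Make 7H9 at 4.7 g/L with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. Confirm with a known defective strain that the effect appears in this base.

3. Test every strain unsupplemented, with B12, and with B12 plus 1 mM L-methionine. This step matters most. Begin with 1 µM cyanocobalamin, shielded from light, and titrate until the MIC no longer moves.

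4. Give each strain and medium its own drug-free wells. B12 itself can stall a defective strain, and without control growth you cannot interpret the MIC.

5. Run twofold dilutions from about 0.03 to 64 µg/mL, using roughly 10,000 washed cells per well. Read with MTT after seven days at 37°C.

6. Calculate MIC without B12 divided by MIC with B12. Expect large values only where MetH is defective. If sensitization remains with methionine, simple methionine starvation is an unlikely explanation.

7. Choose macrophage doses spanning both MICs, and use one defective and one intact strain. Keep ordinary 10% fetal bovine serum as a B12 source, and count colonies from treated and untreated cells at 0 and 72 hours.

Generalize only if the intact strain responds too. The evidence comes from few strain backgrounds and a macrophage line, and the trap itself is inferred in tuberculosis, so none of this establishes benefit in patients.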